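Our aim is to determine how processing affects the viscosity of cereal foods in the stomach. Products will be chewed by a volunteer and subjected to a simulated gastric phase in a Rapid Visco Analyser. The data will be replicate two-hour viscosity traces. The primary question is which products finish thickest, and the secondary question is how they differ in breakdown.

Traces will be analysed only after mixing has been verified, because the standard smooth cup lets the paddle drag cereal boluses around with little mixing. The behaviour is documented only in passing, and the resulting error is unquantified.

A pilot of every product will be stopped early and examined for a lump on the paddle. One affected product will commit the whole study to a cup with three equally spaced vertical plastic baffles (1 × 1 × 50 mm), about 1 mm from the standard paddle. Mixing will then be rechecked. All runs will use 25 ml at about 12.5% solids, pH 3, 37 °C and 120 rpm.

The primary outcome will be final baseline viscosity, interpreted comparatively since baffles change the geometry.

Spikes will be described separately. They possibly reflect fragments catching at the baffles, so their duration is only suggestive of disintegration speed, and it does not track final particle size. Final breakdown will instead be measured by bicarbonate neutralisation and same-day wet sieving across 3150 to 250 µm meshes.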